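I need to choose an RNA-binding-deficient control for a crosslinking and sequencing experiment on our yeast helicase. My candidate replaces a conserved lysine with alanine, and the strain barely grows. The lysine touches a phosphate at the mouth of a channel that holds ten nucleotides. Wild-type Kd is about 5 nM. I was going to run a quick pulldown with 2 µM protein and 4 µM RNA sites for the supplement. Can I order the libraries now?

Hold the order, because your control may still bind RNA. It loses one peripheral contact and keeps the rest of the channel, so expect a pulldown band near wild-type strength. Poor growth could reflect another defect, such as losing a protein partner.

First, calculate the fraction bound as f = [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites and S = P + R + Kd. Your wild type is over 99% bound, and a mutant with tenfold weaker affinity is still about 98% bound. Washing might separate them, since survival without rebinding is exp(−koff × t) for dissociation rate koff and wash time t, but brief washes usually require a large rate increase to do so.

Next, titrate both proteins against trace RNA in a gel shift. Results for such mutants vary between labs, so let this measurement decide.

If binding remains tight, remove several contacts or a buried one. Confirm that the new protein folds and binds poorly, and then order the libraries.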